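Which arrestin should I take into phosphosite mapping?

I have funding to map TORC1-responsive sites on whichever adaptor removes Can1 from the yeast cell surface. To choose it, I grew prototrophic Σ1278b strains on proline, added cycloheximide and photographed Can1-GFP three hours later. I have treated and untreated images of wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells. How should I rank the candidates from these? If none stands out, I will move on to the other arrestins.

In proline-grown cells, cycloheximide internalises Can1 even when Art1, Bul1 and Bul2 are all missing. Your images therefore cannot rank these candidates, and could lead you to discard the right ones.

Before spending the money, repeat the comparison in minimal medium at pH 6.1, with 10 mM ammonium sulfate as the only nitrogen source. Cycloheximide still raises TORC1 activity from that baseline. Leave out arginine, lysine and histidine, since substrate transport can bring Art1 into play.

Induce Can1-GFP from a galactose promoter, add 3% glucose for an hour, and treat with 50 µg/mL cycloheximide for three hours. Divide mean membrane fluorescence by mean internal fluorescence, and compare each strain with its untreated control. Expect the ratio to fall in wild-type and art1Δ cells, but hardly at all without Bul1 and Bul2. If so, map the Bul proteins, using that same medium.

Should your project require proline, stimulate with ammonium instead, in ypt6Δ strains that cannot recycle Can1 efficiently. The proline response to cycloheximide is unexplained and thinly documented, so score your existing images separately as a check.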